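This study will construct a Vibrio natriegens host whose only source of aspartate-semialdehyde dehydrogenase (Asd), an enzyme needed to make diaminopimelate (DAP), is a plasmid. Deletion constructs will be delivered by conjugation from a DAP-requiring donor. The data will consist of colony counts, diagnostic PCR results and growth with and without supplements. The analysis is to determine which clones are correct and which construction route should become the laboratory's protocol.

The customary first attempt would be to delete the genes on DAP medium and introduce the plasmid afterwards. We will not assume that this E. coli practice transfers, because removing the last Asd from V. natriegens gives no mutants on 0.25 g/L DAP. The cells might not import DAP, or might import it and grow too poorly to recover. Neither explanation is established. Since the evidence is limited and comes only from DSM759 Δdns, we will test our strain as follows.

1. We will delete one of the two active asd genes. Either single mutant grows without supplements, so this result will not count as evidence for feeding.

2. From that mutant we will derive a complemented recipient and an empty-vector recipient. The complementing copy will omit the homology arms and any guide target, so that editing is directed at the chromosome.

3. Both recipients will carry a kanamycin-resistance helper plasmid, and we will select with 250 µg/mL kanamycin. Otherwise the donor could grow on the added DAP and be scored as a mutant.

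4. We will attempt the remaining deletion in both recipients side by side, giving the empty-vector recipient DAP, lysine, threonine and methionine. This comparison determines the route.

5. We will count a clone as a mutant only when PCR shows the chromosomal deletion. Fed clones will also be tested for DAP dependence.

If the fed recipient yields DAP-dependent mutants, we will accept feeding as usable in our strain. If only the complemented recipient yields mutants, we will continue with them without claiming an import defect. If neither does, we will check the editing procedure and expression of the complementing gene.

Complementation before deletion is normal practice for essential genes, although it has yet to be shown to succeed in this case. Unless feeding passes the test, it is the route we will pursue first.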